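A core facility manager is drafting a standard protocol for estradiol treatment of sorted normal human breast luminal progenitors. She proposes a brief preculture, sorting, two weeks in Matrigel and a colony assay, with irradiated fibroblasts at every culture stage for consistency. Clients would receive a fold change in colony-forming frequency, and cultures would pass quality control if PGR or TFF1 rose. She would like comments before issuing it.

The Matrigel stage needs revising. Feeders there increase colony-forming frequency independently, so clients would see only a sliver of the approximately twofold estradiol response obtained in denser gels without them. Retain feeders for preculture and colony assays, but specify 50,000 progenitors alone per 50 µL growth factor-reduced gel. Under phenol red-free conditions, allow one week in SF7 with 100 µg/mL bovine pituitary extract, followed by one in SF7 with vehicle or 10 nM estradiol.

Delete the two-gene pass rule, because responsive cultures can fail it. Instead, deplete spare gels of estrogen for 48 hours, treat, and report PGR, GREB1, H19 and ESR1 after 24 hours.

Is this certain to work? The culture recipe can be relied on for briefly precultured progenitors, but hormone results differ among laboratories. The core should therefore compare baselines and fold changes from one equally seeded sort, with and without 200,000 feeders per well. The gene panel is only worth trying, as its performance in these gels is unconfirmed. Issue the protocol with feeder-free treatment as the standard service.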